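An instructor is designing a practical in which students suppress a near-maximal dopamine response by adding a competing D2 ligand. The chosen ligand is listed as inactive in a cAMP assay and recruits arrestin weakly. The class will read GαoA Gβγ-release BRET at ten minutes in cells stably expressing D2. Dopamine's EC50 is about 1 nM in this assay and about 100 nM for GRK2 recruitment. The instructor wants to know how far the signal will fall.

**1. What will the ligand do alone?**

Predict a full-height curve reaching 95-100% of dopamine's maximum. Its arrestin response shows that it has some efficacy, and dopamine's hundredfold potency shift points to many spare receptors at GαoA. Very weak activation can therefore saturate the sensor. Starting from the negative cAMP result and allowing for moderate amplification would put the plateau far too low.

**2. How much suppression will the students see?**

They will probably see almost none. As the ligand displaces dopamine, the response approaches the ligand's own plateau. With unit slope, that fraction is τ/(1 + τ), where τ is efficacy in this system. Replacing an agonist whose τ is 300 with one whose τ is 30 lowers the response by only about three percentage points.

**3. How should the instructor prepare?**

Saturation is not seen in every lab, so first test the ligand and aripiprazole separately up to 10 µM, leaving the fitted maxima free. If they match dopamine, use an antagonist such as haloperidol, or demonstrate suppression with the less amplified arrestin readout.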